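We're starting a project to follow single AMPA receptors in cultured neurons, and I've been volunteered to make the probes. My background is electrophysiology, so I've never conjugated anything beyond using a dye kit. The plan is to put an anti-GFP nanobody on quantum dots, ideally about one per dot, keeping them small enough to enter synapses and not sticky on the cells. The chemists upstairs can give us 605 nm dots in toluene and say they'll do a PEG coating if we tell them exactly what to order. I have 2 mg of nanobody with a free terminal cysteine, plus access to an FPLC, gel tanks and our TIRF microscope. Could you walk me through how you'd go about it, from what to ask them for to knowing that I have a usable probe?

I'd couple the cysteine to sparsely aminated PEG dots, which leaves the binding site exposed.

1. Ask for ligand exchange with a multidentate thiol or imidazole coating carrying short PEG (600 to 1,000 Da), roughly 90% methoxy and 10% amine. Request 5 nmol, under 15 nm hydrodynamic diameter. Polymer encapsulation is usually too bulky.
2. Reduce 100 µg of nanobody with 1 mM TCEP for 20 minutes, then desalt just before use.
3. Treat 1 nmol of dots with 50 to 100 equivalents of sulfo-SMCC for 30 minutes in HEPES, pH 7.2, and desalt. Avoid Tris, which competes.
4. Try 0.3, 1 and 3 nanobodies per dot for two hours, then quench with cysteine.
5. Remove aggregates and free nanobody by size exclusion on the FPLC. Store at 4 °C and never freeze.
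6. Check for aggregation on 1% agarose. Estimate valency by saturating with GFP, washing and counting bleaching steps in TIRF. Choose a batch with mostly empty dots, since averaging one leaves a quarter multivalent.
7. Label neurons expressing extracellularly GFP-tagged receptors at 0.1 to 1 nM for five minutes with 1% BSA.

A usable probe blinks as single dots, barely labels untransfected cells and is blocked by free GFP. Compare synaptic entry and diffusion against dye-labelled nanobody, which is also your fallback if the dots are excluded.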